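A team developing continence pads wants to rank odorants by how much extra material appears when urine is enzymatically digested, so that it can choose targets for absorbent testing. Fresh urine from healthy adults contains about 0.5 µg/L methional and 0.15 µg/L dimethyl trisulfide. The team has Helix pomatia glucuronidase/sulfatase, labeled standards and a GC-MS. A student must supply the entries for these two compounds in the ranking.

**1. How much labeled standard should a digest of 10 mL urine receive?**

Use spike = untreated concentration × urine volume × expected treated-to-untreated ratio. Neither compound has an obvious conjugation site, which suggests a ratio near one, yet both can rise tenfold or more. Start with about 11 for methional and 16 for dimethyl trisulfide. The spikes are then 0.5 ng/mL × 10 mL × 11 = 55 ng and 0.15 ng/mL × 10 mL × 16 = 24 ng. Assuming no change would give only 5 ng and 1.5 ng, leaving the ranking dependent on readings beyond the curve. Untreated 50 mL portions need a separate mixture supplying 25 ng and 7.5 ng.

**2. How should the student obtain the concentrations?**

Combine 10 mL urine with 10 mL acetate buffer at pH 5 and 0.2 mL enzyme of at least 100,000 units/mL. Incubate for 15 hours at 37 °C, then add the standards. Stir both treated and untreated spiked portions with dichloromethane for 30 minutes and isolate by solvent-assisted flavor evaporation. Calibrate analyte-to-standard ratios from 1:5 to 5:1.

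The starting factors come from sparse evidence, and individuals differ greatly. Pilot several urines, move the spikes toward 1:1, and repeat any that fall out of range. Inspect treated extracts afresh for coelution. Investigate surprising increases with enzyme-free urine, enzyme in buffered water, and treated urine containing azide to suppress bacteria.

**3. What belongs in the ranking, and what does it mean?**

For each donor, subtract the measured untreated concentration from the measured treated concentration and normalize to creatinine. Rank the median differences. The planning factors serve only to choose spikes and cannot replace these measurements. Label the differences as material released or formed by treatment, because the precursors are unidentified. A different enzyme or a patient population would require new pilot measurements.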